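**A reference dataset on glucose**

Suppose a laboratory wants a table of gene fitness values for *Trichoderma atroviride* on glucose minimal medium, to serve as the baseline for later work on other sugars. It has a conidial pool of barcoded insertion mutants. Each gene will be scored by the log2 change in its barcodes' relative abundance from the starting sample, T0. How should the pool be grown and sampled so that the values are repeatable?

Shaken flasks seem the natural choice because they are well mixed. For this fungus, however, expect scores against T0 to correlate at only about 0.1 between replicates of liquid mycelium. New conidia collected from agar give about 0.6. A table scored against T0 is therefore best begun with the following spore-to-spore procedure.

1. Split a single pool of conidia.
2. Grow one portion for 48 hours in potato dextrose broth with added amino acids, nucleic acids and vitamins. Its mycelium is T0.
3. Spread the remainder on replicate glucose minimal agar plates and incubate for 84 hours at 28 °C, under conditions that allow sporulation. This is 36 hours longer than the liquid assay.
4. Collect the new conidia, sequence their barcodes and score genes with at least 20 counts. If expected genes are missing, a minimum of 10 admits more at a small cost in correlation.

Why plates correlate better has yet to be explained. Hyphal fusion and growth without cell separation may let mutant abundance drift by chance, with sporulation returning nuclei to units that mix. Alternatively, longer growth, sporulation and a different T0 preparation may merely stretch the range of scores, lifting correlation while error stays the same. The benefit could then diminish when another sugar is scored against glucose.

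Because that is this baseline's eventual use, run a pilot before building it at full scale. Grow glucose and one intended test sugar in triplicate in each format, from one spore pool with identically prepared T0 samples. Judge the test-versus-glucose scores by replicate correlation, scatter and loss of known mutants.

Two poor results call for more starting spores, reads and biological replicates, followed by another pilot to learn whether these help. Two comparably good results leave the choice to the biology. If plates are still clearly superior, build the baseline and the later screens on agar.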